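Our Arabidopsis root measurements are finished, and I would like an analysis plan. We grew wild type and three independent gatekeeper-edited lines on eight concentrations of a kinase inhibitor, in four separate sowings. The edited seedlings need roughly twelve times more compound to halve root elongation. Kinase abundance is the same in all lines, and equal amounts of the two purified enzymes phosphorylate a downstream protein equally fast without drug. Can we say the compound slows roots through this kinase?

Yes, the ordinary EC50 comparison suits these data. It becomes unreliable when a gatekeeper change weakens the enzyme and growth comes to depend on another kinase that the drug also inhibits, which can erase or reverse resistance. Your edited enzyme phosphorylates its substrate at the normal rate, so the seedlings have no lost activity to make up. You don't need to search for backup kinases.

Express root elongation relative to each line's own solvent control, and fit a dose-response curve for every line in every sowing. Make sure the highest doses bracket the edited lines' midpoint, or give their EC50 as a lower bound.

Within each sowing, calculate R = EC50(edited)/EC50(wild type). For each line, average the four log ratios, form a 95% t interval with three degrees of freedom, and convert back to fold changes. Show the lines separately so readers can see whether they agree.

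If the intervals lie well above one, report that the result supports inhibition of root growth through this kinase. The inhibition that remains at much higher doses may involve other targets.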